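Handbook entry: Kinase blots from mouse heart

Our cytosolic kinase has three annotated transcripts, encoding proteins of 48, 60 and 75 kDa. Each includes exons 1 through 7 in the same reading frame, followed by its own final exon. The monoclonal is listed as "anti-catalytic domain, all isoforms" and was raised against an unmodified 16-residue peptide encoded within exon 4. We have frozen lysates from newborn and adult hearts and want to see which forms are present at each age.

An antibody's label can mislead when its immunogen reaches into alternatively spliced sequence, or when several isoform names conceal one protein. Here the entire immunogen lies in exon 4, which every isoform contains, and the three transcripts encode clearly different proteins. Take the label at face value, expect all three to be recognized, and assign bands by size.

1. Measure protein concentrations and prepare equal amounts, such as 20 micrograms per lane, in reducing SDS sample buffer. Equal loading lets you compare ages.
2. Heat the samples and run them beside a ladder on a 10% gel, which separates these three sizes well. Keep both ages on one gel so that they receive the same handling.
3. Transfer the proteins and image a total protein stain. This reveals uneven transfer and provides a loading reference, which helps because housekeeping proteins can change during development.
4. Block the membrane for an hour to reduce background, then apply the monoclonal at the supplier's recommended dilution.
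5. Wash, add the secondary antibody and wash again. Process a spare strip with secondary alone, because anti-mouse reagents can detect the tissue's own immunoglobulin heavy chain near 50 kDa.
6. Image below saturation, so that stronger bands still give proportionally greater signal.
7. Assign bands near 48, 60 and 75 kDa to the short, middle and long isoforms. Allow modest departures from these values, because gel migration only approximates mass.
8. Divide each band's background-corrected signal by its lane's total protein signal, and compare ages across several animals to account for individual variation.
9. Report a missing band as an isoform below the detection limit in that sample. All three contain the complete immunizing peptide, so splicing gives no reason to suspect selective recognition or to build a panel of tagged constructs.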